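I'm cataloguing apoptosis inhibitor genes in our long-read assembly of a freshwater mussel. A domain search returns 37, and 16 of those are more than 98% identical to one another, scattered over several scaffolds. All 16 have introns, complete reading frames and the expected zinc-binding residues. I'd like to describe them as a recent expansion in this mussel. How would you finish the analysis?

First find out how much DNA repeats along with each gene. Align the 16 loci outward until their similarity ends, even if that takes hundreds of kilobases. A large integrated DNA virus can carry one host-like gene, introns and motifs included, that gets annotated again at every insertion.

Build a consensus of the shared unit and search its proteins for viral polymerase, capsid and envelope profiles. Divide its total nonoverlapping matched length in the assembly by its own length. If it is viral and gives roughly 16 copies, confirm which genes lie inside it and count those separately from mussel paralogs.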